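A test that leaves out the circumstances in which something matters will tend to tell you that it doesn't matter. Consider a mould missing a regulator called LaeA. On rich agar it still makes certain compounds, possibly through another route, and you would call the regulator unnecessary for them. On leaner agar those compounds vanish. The first answer described one medium, and we mistook it for a description of the organism.

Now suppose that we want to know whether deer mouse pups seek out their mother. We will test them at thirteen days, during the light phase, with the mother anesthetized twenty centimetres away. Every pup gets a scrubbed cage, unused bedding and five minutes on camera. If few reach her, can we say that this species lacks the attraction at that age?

Again, one convenient environment is being asked to speak for all. The floor is our agar, and attraction to the mother is the dependence we might overlook. The resemblance is only in the logic, since the mould needs leaner conditions, while a pup may need something put back. We would risk inventing a species difference.

Here is the particular fact that you couldn't deduce. Most laboratory mouse pups of this age may freeze on entirely clean bedding, probably because it is unfamiliar, and the mother's scent isn't enough to get them going. For deer mice, that is a suspicion to check. Compare clean floors with an even blend of 30 cc of each litter's soiled bedding per 100 cc of clean, using several litters and scoring immobility. If unfamiliarity is the obstacle, the blend should release the approach. In that case, use it for every trial.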